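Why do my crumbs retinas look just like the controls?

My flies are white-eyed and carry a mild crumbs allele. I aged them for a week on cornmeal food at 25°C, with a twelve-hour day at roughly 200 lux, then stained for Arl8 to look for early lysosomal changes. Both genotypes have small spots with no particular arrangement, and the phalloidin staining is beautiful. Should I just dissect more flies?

Try brighter days first. This phenotype needs light, and your controls lack the Arl8 rows that bright days produce, so you may have a false negative.

Give both genotypes five days at 2,100–2,500 lux, measured at the vials, keeping twelve-hour dark nights. Expect this allele's retina to stay intact through day ten. Nobody knows the lowest brightness that works, so check for control rows and healthy rhabdomeres before comparing spot size and intensity.

Pilot other mutants separately, because some degenerate at 1,200–2,000 lux even with nightly darkness.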